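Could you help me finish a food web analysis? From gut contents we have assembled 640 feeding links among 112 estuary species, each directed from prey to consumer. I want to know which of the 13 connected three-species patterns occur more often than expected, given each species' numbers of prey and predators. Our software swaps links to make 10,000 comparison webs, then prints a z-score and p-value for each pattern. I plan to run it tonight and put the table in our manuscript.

Plan on at least four runs. Link swapping usually builds each web from the last and can linger among similar webs. This tends to understate the spread and exaggerate significance, so even with 10,000 webs, a rerun may shift a p-value by orders of magnitude. Nobody knows how often this happens, so check your own web.

1. Decide beforehand whether you are testing counts or concentrations. Many programs use concentration, the pattern's count divided by that of all connected three-species patterns. Swapping changes that total too, so the verdicts can differ or even reverse. Your question concerns counts, but compute both.

2. Give each run a different seed and save the counts from every web. Compare histograms, means, standard deviations and verdicts across runs.

3. Estimate each run's effective sample size as N/(1 + 2Σρ), where N is the number of webs and ρ is the autocorrelation at each lag. A stuck run can pass this check, so the comparison between runs matters most.

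4. If runs disagree, increase the swaps before and between samples. You could also build each web independently by randomly pairing link ends and discarding every invalid web entirely, though that is usually too slow. If disagreement remains, report significance as unresolved.

5. Calculate p = (b + 1)/(N + 1), where b webs match or exceed your observation. P-values converted from z-scores assume a bell shape that these counts may lack. You cannot resolve values below about one over the effective sample size.

6. For an overall level of 0.05, test each pattern at 0.05/13. Correlate their counts across the random webs, since several patterns may amount to one finding.

Your table should give the statistic, swap settings, fold enrichment, empirical p-value and range across runs. Agreement is reassuring, although it does not prove uniform sampling. Tonight's run alone can identify only candidate motifs.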